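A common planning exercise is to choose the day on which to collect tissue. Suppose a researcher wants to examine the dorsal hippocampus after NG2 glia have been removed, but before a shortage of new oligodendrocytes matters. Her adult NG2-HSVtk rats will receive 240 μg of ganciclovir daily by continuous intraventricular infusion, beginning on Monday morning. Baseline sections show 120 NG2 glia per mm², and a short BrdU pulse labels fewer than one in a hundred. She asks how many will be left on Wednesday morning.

Counts after such an infusion arise from repeated rounds of death and attempted replacement. Ganciclovir first kills the few HSVtk-expressing cells that happen to be dividing. Their neighbors enter the cell cycle to fill the vacancies, meet the drug, and probably die in turn, opening still more vacancies. Baseline BrdU labeling describes only the first round.

The right forecast is therefore near-complete ablation. Calculate expected density as baseline × surviving fraction, using about 0.15 at 24 hours and under 0.01 at 48. The researcher should expect around 18 cells per mm² on Tuesday, with large differences among animals, and about one or fewer on Wednesday. A seemingly cautious forecast of 70% loss would leave 36, which is dozens of times too many.

Reports from different laboratories do not all agree, so she should verify the loss with NG2 and Olig2 double staining in each hemisphere. BrdU given during infusion will test whether survivors are being recruited. She should also anticipate inflammation and substantial neuronal death by Wednesday. These kinetics should not be assumed for systemic dosing or regions far from the ventricle.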